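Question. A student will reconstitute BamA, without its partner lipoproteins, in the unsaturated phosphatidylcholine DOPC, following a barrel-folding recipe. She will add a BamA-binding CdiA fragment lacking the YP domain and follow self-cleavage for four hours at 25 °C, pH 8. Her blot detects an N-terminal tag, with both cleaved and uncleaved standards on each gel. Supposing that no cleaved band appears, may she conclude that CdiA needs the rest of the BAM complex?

Model answer. One might fear that the blot would miss the product, but the cleaved standard checks that.

The weaker link is a recipe inherited from a different reaction of the same protein. When a protein serves as a catalyst in one process and just as a landing site in another, the second process may depend on the environment in ways that the first never revealed. A negative result then cannot distinguish a missing component from unsuitable surroundings.

CdiA seems to use BamA as a landing site, inserting without help from its gating action. The folding recipe therefore says little about what CdiA needs, and unsaturated PC in fact gives no detectable cleavage of this fragment. She would blame absent lipoproteins for a failure caused by her lipid.

So she may not draw that conclusion. A bilayer suitable for BamA-assisted folding can be unsuitable for CdiA, and even the supposedly native E. coli polar extract fails. Cleavage is seen in saturated PCs from C10 to C14, rising with chain length, but not at C16 or C18. DMPC may be best because its thickness resembles the outer membrane's, though that is unproven. She should use DMPC, with about 2.5 µM BamA and 1 µM CdiA at a steady 25 °C, and prepare empty liposomes identically. She can expect over 70% cleavage with BamA alone, against roughly 10% without it.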